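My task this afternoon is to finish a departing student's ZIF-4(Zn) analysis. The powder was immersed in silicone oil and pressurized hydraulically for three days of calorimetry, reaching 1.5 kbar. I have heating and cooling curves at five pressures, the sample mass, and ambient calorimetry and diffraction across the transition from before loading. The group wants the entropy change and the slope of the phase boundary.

Can I still use the measurements made before loading? They would be doubtful if a compressed gas had entered the pores, since that can lastingly shift the transition and deactivate powder. Here the medium was silicone oil, which stays outside the pores, and ZIF-4 is reported to remain reversible in it up to 4 kbar, comfortably above our maximum.

I will therefore keep the original reference. I will integrate each peak, calculate ΔS = Q/(mT), correct with the fresh powder's active fraction, and fit transition temperature against pressure separately for heating and cooling.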